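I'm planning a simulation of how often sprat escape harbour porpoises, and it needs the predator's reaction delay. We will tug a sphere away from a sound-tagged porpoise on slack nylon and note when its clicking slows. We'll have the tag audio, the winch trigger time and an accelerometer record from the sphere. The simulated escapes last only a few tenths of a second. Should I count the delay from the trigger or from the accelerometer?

Most people would choose the accelerometer, since it bypasses the winch's lag. Yet on a slack line it can respond some 100 ms before the echo range turns around, enough to double a fast latency. Your simulated fish could gain a head start that real ones lack. Support for that figure is slim, so measure your own gap over 10–20 pulls.

Put the sensor and tag on one clock. Bandpass the audio at 100–250 kHz, take the Hilbert envelope, and stack it click by click. For pulls that outrun the porpoise, calculate the delay from sensor onset, from the first off-trend echo range or level, and from minimum range.

The early motion might be unnoticed tightening and rotation, or it might be detectable acceleration. If the gap is large, compare a few slack-only tugs with no-pull trials. Extra responses mean you should remove that cue or carry a range of delays forward. Without them, prefer minimum range unless the echo changes well before it, in which case use that change.

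Run the simulation with all three delays, and if the escape rates differ materially, publish that spread alongside your preferred estimate.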